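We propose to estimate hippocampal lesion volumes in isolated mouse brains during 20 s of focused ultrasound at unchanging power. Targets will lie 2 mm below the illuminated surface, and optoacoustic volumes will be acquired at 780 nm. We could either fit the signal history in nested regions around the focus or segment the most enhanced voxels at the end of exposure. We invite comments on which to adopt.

Reviewers will ask about penetration, but 2 mm is comfortably within the method's 1–2 cm reach. My concern is that the lesion is itself part of the optical path. An object that shades its own interior as it forms need not be the brightest thing in the image.

Here the shading would come from increased scattering in coagulated hippocampus. Segmenting by enhancement could then select the heated border and leave out the very tissue you mean to measure.

I favour your first option. Probably because of such shading, the focal signal in brain can reverse several seconds into sonication, so the mark to seek is a broken heating curve. Other groups' results are mixed, and you should budget for histology to verify this and tune the cutoff.

Specify ellipsoidal shells 0.25–0.5 mm thick, normalised to baseline and fitted with a saturating exponential over the sonication alone. Require a rise above noise, an interruption and, initially, R² below 0.95. Report a range by evaluating V = (4/3)πhr³ at the inner and outer radii of the outermost qualifying shell, where h is the ratio of axial to lateral focal width.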